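A cell biologist testing a stimulant of autophagy, or cellular recycling, would expect more of its marker, LC3-II. But the process destroys the marker as well as creating it. Where recycling is already intense, an effective drug can weaken the signal, and blocking degradation prevents that drop.

An immunologist might similarly expect sluggish macrophages to be scarce at an inflamed site. Their numbers in the mouse abdomen can be normal, possibly because they are also slow to leave. Both expectations account for what comes in and overlook what goes out.

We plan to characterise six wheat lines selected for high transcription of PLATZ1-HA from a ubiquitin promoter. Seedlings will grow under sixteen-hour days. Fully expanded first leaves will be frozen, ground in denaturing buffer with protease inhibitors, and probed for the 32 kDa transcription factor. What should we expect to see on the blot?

Predicting a level from input alone leaves out how long the product lasts, and a brief lifetime can keep it near zero. Protein synthesis here matches marker formation or macrophage recruitment, while protein breakdown matches clearance or emigration.

The comparisons cannot tell us which organs lose the protein. For PLATZ1-HA, however, expanded leaves are known to give blanks despite high transcript, probably through proteasomal degradation. Expect little or no signal, even from lines worth keeping. Extraction inhibitors come too late, so sample where the native gene is most active and the protein accumulates.

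1. At about four leaves, peel down to the shoot apex and collect it with the unelongated nodes. Early elongating stems also work.
2. Reserve transgene-positive siblings, since sampling destroys the shoot.
3. Pilot these tissues beside leaves and nontransgenic controls, then screen every line in the successful tissue at one stage.
4. Before rejecting a blank line, treat its living leaf protoplasts with 50 µM MG132 or DMSO. Extract at zero, two and four hours, and read an MG132-only band as suggesting turnover.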